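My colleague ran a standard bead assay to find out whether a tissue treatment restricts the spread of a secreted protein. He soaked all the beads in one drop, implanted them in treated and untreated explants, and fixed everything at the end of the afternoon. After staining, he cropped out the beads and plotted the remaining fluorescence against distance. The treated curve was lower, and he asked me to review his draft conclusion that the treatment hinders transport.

The conclusion needs evidence from the part he cropped out. Sharing a drop makes beads comparable at implantation, but the surrounding tissue can then speed release or make the protein less stable. A treated curve can start above control and finish below it as the bead runs down.

I would ask first for a bead reading from every explant, taken in a thin band just within the rim. Saturated rims need an additional short exposure, the same for everyone's explants in both groups. I would then ask for a repeat with parallel fixations at about one, two and four hours.

For the tissue, he should use rings 10 µm wide, reaching about 200 µm. Rim and ring values each need their blank-bead background removed, followed by scaling to a single reference, such as the average innermost ring of the earliest controls. He should calculate the area under each curve and inspect residuals from exponential and power-law fits. The latter is log I = a + b log d, with intensity I and distance d in micrometres from the rim. Here b describes the fall-off and a estimates log intensity at 1 µm.

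Before looking at group differences in those curves, he should run a treatment-by-time ANOVA on the rims and examine the confidence intervals. The intercepts should tell a consistent story, though as tissue estimates they are no substitute.

Wherever rims match, he can assign area and slope differences to the tissue. Wherever they differ, he should report depletion and rely on earlier, matched samples. Dividing by the last rim value is not a validated fix, because the tissue contains protein released earlier. A depleted endpoint alone leaves source and tissue confounded, and any steady-state claim needs successive profiles that agree within the group.

Evidence for this effect is narrow, so his own time course must set the usable window. He may find no depletion, or find that it explains only part of the drop.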